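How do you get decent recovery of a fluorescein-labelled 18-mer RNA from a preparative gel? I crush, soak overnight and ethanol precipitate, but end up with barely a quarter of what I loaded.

Precipitation is the likeliest loss with an RNA this short, followed by incomplete elution. Check the spent gel and supernatant under blue light to see where yours went.

Crush finely, freeze and thaw, then rotate overnight in the dark in three gel volumes of 0.3 M sodium acetate with 1 mM EDTA, using low-binding tubes. Elute again for two hours, pool and filter.

Add 20 µg glycogen and four volumes of ethanol, chill overnight, and spin at 16,000 g or more for 30 minutes at 4 °C. Rinse briefly with cold 80% ethanol. For large volumes, a C18 cartridge eluted with 50% acetonitrile works better.

Expect roughly 60–80% of the full-length material, which may be considerably less than your crude load. Measure fluorescein at pH 8, since acid lowers its signal.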